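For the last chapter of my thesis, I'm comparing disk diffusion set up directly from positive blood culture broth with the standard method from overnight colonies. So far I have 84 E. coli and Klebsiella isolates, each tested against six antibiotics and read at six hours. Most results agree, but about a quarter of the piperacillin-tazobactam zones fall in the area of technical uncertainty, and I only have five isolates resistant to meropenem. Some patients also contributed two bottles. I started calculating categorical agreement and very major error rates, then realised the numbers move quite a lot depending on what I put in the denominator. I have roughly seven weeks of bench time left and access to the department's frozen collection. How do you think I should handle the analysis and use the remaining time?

Fix the analysis rules now, then spend most of the bench time on resistant isolates, because more susceptible ones will add little.

Use one isolate per species per patient, taking the first bottle, and report the duplicates separately as reproducibility data. Check that you are applying the EUCAST rapid (RAST) six-hour breakpoints for each species, since standard breakpoints do not transfer and the Klebsiella criteria are for K. pneumoniae.

For each antibiotic, first report the proportions unreadable and in the area of technical uncertainty (ATU) out of all tests. Calculate categorical agreement among results that received a category. Divide very major errors by reference-resistant isolates and major errors by reference-susceptible isolates, again among categorised results, and show how many of each fell in the ATU. Give counts and exact 95% intervals throughout. You can add errors over all tests as a labelled secondary figure for comparison with papers that use it.

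A quarter of piperacillin-tazobactam results in the ATU is unsurprising at six hours. These are deferred results rather than errors, and their frequency is a useful finding. Meropenem is the real weakness, as zero misses among five resistant isolates still gives an upper confidence limit of 52%. Zero among 30 brings that to about 12%.

Use week one to recover 25 to 35 meropenem-resistant isolates from different patients, with varied mechanisms, ideally including OXA-48-like producers near the breakpoint. Repeat their reference tests, since resistance can be lost in storage. In weeks two to five, spike bottles with blood and roughly 100 to 200 CFU, incubate until they flag, and read blind at six hours, adding eight hours if feasible. Include a few susceptible isolates and E. coli ATCC 25922. Report spiked and clinical results separately.

Keep week six for checking discrepancies by broth microdilution, retaining the original results as your primary analysis, and leave week seven spare. If the freezer falls short, present meropenem as exploratory, which is perfectly defensible in a thesis.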